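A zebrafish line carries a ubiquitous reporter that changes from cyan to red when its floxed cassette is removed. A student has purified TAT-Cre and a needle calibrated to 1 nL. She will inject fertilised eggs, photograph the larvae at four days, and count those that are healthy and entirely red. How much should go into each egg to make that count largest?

A larva is entirely red only if every lineage recombines. Injected mRNA keeps making enzyme, but protein is never replenished, which probably explains why an mRNA-sized 100 pg does nothing visible.

Usable yield equals the healthy fraction times the fully converted fraction. The second factor climbs steeply, from a small minority at 0.5 ng to most larvae at 1 ng. The first is still normal at 1 ng but clearly reduced by 10 ng, with the onset unmapped.

She should therefore inject 1 ng ÷ 1 nL = 1 µg/µL into the single cell, erring towards 2 ng, and expect about two thirds of carriers to be usable.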